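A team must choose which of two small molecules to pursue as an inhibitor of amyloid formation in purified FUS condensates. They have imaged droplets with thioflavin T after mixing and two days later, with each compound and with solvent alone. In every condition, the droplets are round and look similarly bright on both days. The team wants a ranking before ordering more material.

**Do the images show that there was nothing to inhibit?**

No. Condensates can keep their shape and apparent brightness while amyloid forms.

**What should the ranking rest on?**

Record bulk dye fluorescence from mixing and subtract compound-matched blanks. Find when each curve gets halfway from its starting value to its plateau, then rank by delay relative to solvent across independent preparations.

**What must be checked before ordering?**

Compare fresh and aged samples by electron microscopy. Rising curves should come with new, unbranched fibrils, whereas a flat curve with abundant fibrils suggests failed detection.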